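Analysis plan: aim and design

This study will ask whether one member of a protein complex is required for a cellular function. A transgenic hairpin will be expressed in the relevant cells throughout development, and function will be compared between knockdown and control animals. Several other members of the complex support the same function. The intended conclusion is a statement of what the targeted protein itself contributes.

Attribution will depend on the abundance of the target's partners. Confirming target loss alone cannot show that the rest of the complex remains. In Drosophila larval motor neurons, for example, Rbp RNAi depletes unc-13 mRNA and Unc-13A protein almost as much as unc-13 RNAi does. Our system may or may not respond that way, so the following steps will precede interpretation.

1. We will name in advance the two or three closest partners whose loss could produce the phenotype, plus one unrelated gene, and define the smallest loss that would matter.
2. Controls will share the driver, transgene load and insertion site. A direct knockdown of the main partner will provide a benchmark.
3. The number of biological replicates will be chosen to detect a 30–50% decrease.
4. We will sort the hairpin-expressing cells and assay the target and the whole panel by qPCR. Each gene's relative quantity will be E^(control Cq − knockdown Cq), where E is its measured amplification factor per cycle. This will be divided by the geometric mean of the same quantity for two stable reference genes.
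5. A transcript will count as preserved only if its confidence interval excludes the predefined loss. A wide interval spanning both that loss and no change will be called inconclusive.
6. Partner proteins will be stained and their signal summed where the complex operates, using a separate marker to outline the sites. Unchanged mRNA will not substitute for this step.
7. Any partner decrease, whether it reflects coupled regulation or a peculiarity of the RNAi line, will classify the experiment as a combined perturbation. We will then attempt to estimate that partner's share by restoring it. We may also test a second perturbation that spares it, repeating the full panel there.

If all partners are preserved, we will present the target as the leading explanation. Otherwise, we will withhold the single-gene conclusion until the contributions have been resolved.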